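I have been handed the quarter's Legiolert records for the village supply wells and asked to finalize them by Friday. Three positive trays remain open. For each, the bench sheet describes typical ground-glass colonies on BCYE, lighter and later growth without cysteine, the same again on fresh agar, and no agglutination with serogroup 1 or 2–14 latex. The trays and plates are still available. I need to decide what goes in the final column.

"Lighter and later" catches my eye, given those typical colonies. L. pneumophila occasionally behaves that way without cysteine, even after restreaking, and the same strains can be latex-negative. Writing "false positive" could therefore erase real detections.

I will enter all three as presumptive L. pneumophila and request mip qPCR on the well fluid, or MALDI-MS on the colonies. Identification by either confirms them. If a well fails, I will try the other positive wells and dilutions before rejecting its sample. I don't know how common these strains are here, so anything untested stays presumptive.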